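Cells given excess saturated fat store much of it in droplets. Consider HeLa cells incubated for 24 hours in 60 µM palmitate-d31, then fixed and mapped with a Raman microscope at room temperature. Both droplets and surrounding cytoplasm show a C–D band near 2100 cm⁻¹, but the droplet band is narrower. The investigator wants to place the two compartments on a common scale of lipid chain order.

A quick calibration against palmitic acid-d31/oleic acid would misplace the droplets, because changing that mixture's ratio fails to reproduce their ordered band. Phospholipids provide a better scale. Measure dried mixtures of DOPC and DPPC-d62 at DOPC/DPPC-d62 ratios of 0–8, interpolate their normalized C–D bands, and fit each cellular spectrum for the ratio, allowing for amplitude, background and a linear baseline. Expect droplets near 0, resembling pure DPPC-d62, and cytoplasm around 2–4. These values index order rather than composition. Droplets peaking at lower wavenumber than pure DPPC-d62 lie outside the scale.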